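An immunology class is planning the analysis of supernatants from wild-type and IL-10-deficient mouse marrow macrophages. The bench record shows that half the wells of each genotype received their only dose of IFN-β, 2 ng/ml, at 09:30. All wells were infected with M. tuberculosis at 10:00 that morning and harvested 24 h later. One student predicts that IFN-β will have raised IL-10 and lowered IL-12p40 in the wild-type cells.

The gap between treatment and infection is only thirty minutes, which places these cultures in the 0–2 h window where IFN-β suppresses IL-12p40.

Question 1. Is the student's prediction justified?

Yes. It would be unsafe after 8–12 h of pretreatment, which can increase IL-12p40 and TNF-α even as IL-10 rises. These cells had no such lead, so the familiar reasoning applies. Expect more IL-10, less TNF-α and a loss of over half the p40.

Question 2. How should the class measure the effect in each genotype?

They should calculate fractional suppression as 1 − (treated concentration ÷ untreated concentration), using infected wells of the same genotype. IL-10-deficient cells start from a higher p40 baseline, so proportions are the fair comparison. Uncertainty should come from independent experiments.

Question 3. What outcome would support a role for IL-10?

Suppression should be much weaker in the deficient cells, although a modest fall should remain. The class could then conclude that IL-10 accounts for much of the suppression when IFN-β is given close to infection.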